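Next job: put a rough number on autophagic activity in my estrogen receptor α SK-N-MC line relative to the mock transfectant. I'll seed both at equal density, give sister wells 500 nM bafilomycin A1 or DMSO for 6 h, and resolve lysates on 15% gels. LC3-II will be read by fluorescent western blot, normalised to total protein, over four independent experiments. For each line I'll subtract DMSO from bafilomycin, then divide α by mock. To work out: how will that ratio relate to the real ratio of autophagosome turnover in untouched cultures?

The usual worry with LC3-II is that a line that clears autophagosomes poorly accumulates it and looks more active. Your subtraction deals with that. A blocked line would start high in DMSO and gain little with bafilomycin, so it would correctly score as having low flux. At 500 nM, degradation should be essentially stopped in both lines.

The six-hour exposure deserves more thought. Prolonged bafilomycin can lower mTORC1 activity and stimulate autophagosome formation, while accumulation can slow as available LC3-I runs down. A similar proportional effect in both lines cancels in your ratio, but the faster line may approach a plateau sooner. That would shrink a real difference. Reversing a substantial one would take markedly different responses to the drug, which nothing here suggests. A single comparison of 2, 4 and 6 h would show any flattening.

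I would expect your ratio to point the right way and approximate the real turnover ratio, perhaps sitting somewhat closer to one. That is adequate for a rough number, so go ahead. Keep the bands within the detector's linear range, run both lines on the same blot so that their differences share a scale, and report the result as relative LC3-II flux per unit protein.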